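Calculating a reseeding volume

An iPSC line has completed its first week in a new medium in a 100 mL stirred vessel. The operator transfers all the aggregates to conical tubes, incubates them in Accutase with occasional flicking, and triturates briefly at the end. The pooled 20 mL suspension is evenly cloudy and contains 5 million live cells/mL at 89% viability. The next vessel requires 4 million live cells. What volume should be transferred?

A medium change calls for caution when aggregates are dissociated by stirring in enzyme, since many cells may lyse, probably through shear, while viability still looks good. Such harvests are checked against a gently digested pre-harvest sample.

Here the whole culture was digested gently in tubes. The impeller played no part in dissociation, and a reference sample would receive essentially the same treatment. Use the count in the ordinary way, dividing cells required by live concentration. Four million divided by 5 million/mL gives 0.8 mL. Mix the suspension and transfer that volume.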